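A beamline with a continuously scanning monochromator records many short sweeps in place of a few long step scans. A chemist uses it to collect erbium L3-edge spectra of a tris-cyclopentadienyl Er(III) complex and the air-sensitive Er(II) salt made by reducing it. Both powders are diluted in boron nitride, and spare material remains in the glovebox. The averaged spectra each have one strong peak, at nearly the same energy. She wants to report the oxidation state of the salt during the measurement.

Such spectra arise when X-rays promote 2p electrons into empty 5d levels, producing the peak called the white line. An added 4f electron lowers it by 7–8 eV. In this complex, however, Er(II) is 4f¹¹5d¹, and the diffuse 5d electron lowers it by only 0.2–1 eV. An intact salt therefore looks oxidized, however the monochromator moves.

The better evidence is a faint rising-edge shoulder that the precursor has and the reduced complex lacks. The second derivative reveals it.

1. Measure the salt, the precursor and a 1:1 mixture with identical settings and a simultaneous calibration foil. Use vacuum, an unfocused beam and 100 K or below, because a focused beam at room temperature can oxidize the salt within seconds.
2. Average the sweeps in consecutive blocks, normalize, and compute d²μ/dE² on one energy grid. Apply to all spectra the lightest smoothing that makes the precursor's shoulder reproducible between blocks.
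3. Find the precursor's extra minimum about 2–3 eV below its white-line maximum, separate from the white line's own minimum. It should appear weakened in the mixture.
4. Call the salt predominantly divalent if this minimum is absent while both references show it at comparable noise. A weakened minimum indicates Er(III) contamination. Compare early and late blocks for ingrowth.
5. Confirm that the salt's maximum, where dμ/dE = 0, lies slightly below the precursor's. Expose the salt to air and remeasure, expecting the peak to move to the trivalent position. Check for the shoulder too, although decomposition products need not have it.

The verdict is qualitative. No detection limit is established, so a purity figure requires a mixture series. UV-vis before and after measurement, on material kept from air, gives only semiquantitative support. The fingerprint is known from one ligand family and needs validating with reference compounds for any other.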